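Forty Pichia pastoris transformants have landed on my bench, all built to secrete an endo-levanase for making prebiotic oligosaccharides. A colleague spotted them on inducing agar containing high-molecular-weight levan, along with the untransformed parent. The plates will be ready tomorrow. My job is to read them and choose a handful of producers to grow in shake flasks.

What catches my attention is the pairing of very long levan with an enzyme that cuts internally. Incomplete digestion of that substrate can increase the agar's turbidity, so picking only transparent halos could throw away good producers. I'll shortlist any transformant whose surroundings are either hazier or clearer than the parent's.

I can't predict which I'll see. The pattern is known from a single enzyme and levan, using E. coli or purified protein. A secreting yeast grown for longer may look different, so I'll check one plate before setting a rule.

That means sampling agar under the colonies, within each zone, on its boundary and far outside it, with matching samples from the parent. After melting the plugs at 100°C, I'll separate 0.5 µL of each on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose as markers. An oligosaccharide ladder found only around transformants would support endo-cleavage.

I'll choose among the confirmed producers by the initial rate at which their supernatants release reducing sugar.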